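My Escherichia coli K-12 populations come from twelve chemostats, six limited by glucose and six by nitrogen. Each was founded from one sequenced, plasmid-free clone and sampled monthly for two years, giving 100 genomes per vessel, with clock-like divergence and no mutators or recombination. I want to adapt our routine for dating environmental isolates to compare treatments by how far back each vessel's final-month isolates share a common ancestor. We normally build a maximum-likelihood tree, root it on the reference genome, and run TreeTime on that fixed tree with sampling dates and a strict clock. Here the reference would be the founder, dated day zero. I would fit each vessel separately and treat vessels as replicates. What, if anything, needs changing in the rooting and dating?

If one treatment really preserves older lineages, its final-month isolates should join deeper in the dated trees. I need to know whether the rooting or clock could produce that pattern without a real difference in age.

Rooting on a reference can mislead when the reference is just another relative, with its own history of mutations. Here it is the sequenced ancestor of everything in the vessel, so it gives the true direction of change, and day zero is its true date. Although the software represents it as a tip, its branch should have essentially zero length, placing the root at or very near founding. Running on the fixed tree preserves that information.

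The founder need not be the most recent common ancestor of the final isolates, since a sweep could make that ancestor much younger. But that is an internal node, which this rooting leaves free to fall wherever the mutations and dates put it.

Could a rate difference masquerade as an age difference? Glucose and nitrogen limitation might give different substitution rates, and a shared clock would convert extra mutations into extra time. Separate fits avoid that, with two years of monthly samples calibrating each vessel. Within vessels, clock-like divergence and the absence of mutators support a strict clock, while the absence of recombination supports a single tree. Parallel adaptive mutations between vessels cannot join unrelated lineages either, provided each is analysed on its own as planned.

Even sampling would give about four final-month isolates per vessel, and these could miss a rare old lineage. However, the stated target is the ancestry of the isolates themselves. Sparse mutations may also make individual dates coarse, but that scatter enters the comparison of six independent vessels against six, and rerooting would not reduce it.

I find nothing that needs changing. I would root on the day-zero founder, fit each fixed tree with a strict clock, and compare the ages of the final-month isolates' common ancestors with vessels as replicates.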